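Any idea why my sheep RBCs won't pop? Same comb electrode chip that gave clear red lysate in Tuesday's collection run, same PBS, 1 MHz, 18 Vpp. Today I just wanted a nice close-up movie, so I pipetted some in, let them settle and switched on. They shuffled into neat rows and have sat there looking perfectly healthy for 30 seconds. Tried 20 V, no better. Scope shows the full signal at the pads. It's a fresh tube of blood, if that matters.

My best bet is that stopping the flow has let them escape the strong field. In PBS at 1 MHz, negative dielectrophoresis pushes red cells away from the electrode edges onto the weak-field finger centres, giving those neat rows. On Tuesday, flow would have kept carrying them across the edges. Sheep cells are small and need a high field, so another 2 V won't do much. Switch off rather than waiting, or you may end up filming heat damage.

The quickest test is to run today's blood exactly as on Tuesday, with the same dilution, flow and lid, then spin the output and look for a red supernatant.

- If it lyses, film with the field already on and cells flowing in, slowing the pump to around 1 to 2 mm/s in the channel and using a short exposure. Start at the first few fingers and move downstream to where they fade.
- If it doesn't, suspect the blood, since fresh cells can be tougher than stored ones. Try Tuesday's tube if you have it, and spin an unpowered sample too, because old blood may already be haemolysed.
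- If neither tube lyses, clean the chip and check for broken fingers, which a scope at the pads can miss.

For a stationary close-up, try 100 to 200 kHz in brief bursts, starting around 10 Vpp and stopping if bubbles form, though they may still escape into rows. Failing that, swelling the cells in roughly 75% PBS should make them easier to burst, but check that they survive it unpowered. Start recording before switching on, and use phase contrast if available, because they fade rather than explode.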